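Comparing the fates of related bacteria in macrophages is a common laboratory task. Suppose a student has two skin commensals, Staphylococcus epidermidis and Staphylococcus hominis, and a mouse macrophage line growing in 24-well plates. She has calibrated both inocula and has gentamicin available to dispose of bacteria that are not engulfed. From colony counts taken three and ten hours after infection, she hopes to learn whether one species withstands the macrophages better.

Wash the gentamicin out as soon as the initial kill is complete, and continue without antibiotics. The customary low maintenance dose enters macrophages by pinocytosis and can depress intracellular counts even when it scarcely kills in medium alone. Because the more susceptible species suffers more, equal dosing can produce a wholly false difference.

Begin by finding the lowest concentration that kills both species completely in culture medium within two hours. Infect for one hour at one bacterium per cell, wash three times, and treat for two hours. Give three 1 ml washes with warm drug-free medium, plate baseline lysates, and add 500 µl of antibiotic-free complete medium to the remaining wells. At ten hours, inspect, wash, lyse and plate these. Survival equals the final count divided by the baseline count.

Measure extracellular regrowth by plating supernatants from washout to harvest. Counts that are substantial relative to the lysates call for better killing and washing, medium replacement or a shorter assay. No maintenance dose is established as safe, so any unavoidable use requires drug-free wells alongside.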